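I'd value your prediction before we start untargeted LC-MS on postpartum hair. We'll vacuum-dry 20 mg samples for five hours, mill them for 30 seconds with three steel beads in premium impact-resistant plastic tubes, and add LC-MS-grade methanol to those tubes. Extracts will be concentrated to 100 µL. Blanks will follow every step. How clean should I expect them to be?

Look at the history of the wall that holds your methanol. Plastic that has been pounded releases contaminants into organic solvent, however pure the solvent was, and resisting breakage is different from resisting scratches.

Your beads will scratch even premium tubes, so expect plastic-derived peaks in the blanks, though I can't say how many. The hair extracts will pick up contaminants too, and these can suppress real metabolites. Filtering would make the data look clean while leaving those metabolites underestimated or undetected.

Put the dry powder into a clean, tared tube before you add any methanol. Leave the beads, and don't scrape or rinse the milling tube. Weigh the transferred powder, extract it in 1 mL, and normalize to that weight to correct for the loss. Give your blanks a mock transfer too, and compare them once with milled-tube blanks to measure the improvement.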